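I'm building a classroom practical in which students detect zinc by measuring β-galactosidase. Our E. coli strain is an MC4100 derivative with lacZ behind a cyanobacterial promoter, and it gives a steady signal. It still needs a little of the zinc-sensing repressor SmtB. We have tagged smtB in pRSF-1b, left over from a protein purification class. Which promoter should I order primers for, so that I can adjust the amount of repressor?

Hold off on the primers. Your high-copy T7lac construct may provide enough repressor, under IPTG control, even though MC4100 makes no T7 polymerase. Introduce it as it is and try 0, 3, 5, 10 and 15 µM IPTG, adding 100 and 1000 µM for range. Blot equal total protein from cultures of equal density, then test zinc at the lowest dose with a clear band, alongside identically treated empty-vector cells. There is little precedent to guarantee success, but a new promoter can wait until you find SmtB missing, unadjustable or too abundant even uninduced.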